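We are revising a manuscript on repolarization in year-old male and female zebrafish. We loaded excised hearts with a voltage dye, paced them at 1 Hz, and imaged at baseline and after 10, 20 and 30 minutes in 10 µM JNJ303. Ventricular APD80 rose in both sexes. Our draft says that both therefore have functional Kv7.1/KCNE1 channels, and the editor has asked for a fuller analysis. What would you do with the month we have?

Remove that sentence first. At 10 µM you are more than tenfold below JNJ303's IC50 on zebrafish Kv7.1/KCNE1, so the rise probably reflects a different, still unknown target. It supports no claim about KCNE1, and even "consistent with IKs" goes too far.

1. Reanalyze the movies this week. For every heart and time point, subtract APD25 from APD80. Blocking IKs should increase the difference and lower APD25/APD80. JNJ303 typically lengthens APD25 and leaves the difference essentially unchanged.

2. Spend the remaining weeks testing repolarization reserve. Suppress IKr with 10 µM E4031 for 30 minutes, verify that APD80 has leveled off, and then give JNJ303 and E4031 together. Prolongation due to IKs should exceed what the test drug causes alone, but expect no such gain here.

3. Alongside, run vehicle hearts on the same schedule to measure drift, and others with 100 µM chromanol 293B, which does inhibit the zebrafish channel. These expectations rest on few hearts, and chromanol will show whether you can resolve a modest IKs effect.

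If the delay is early and unamplified by E4031, report that it suggests another target.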